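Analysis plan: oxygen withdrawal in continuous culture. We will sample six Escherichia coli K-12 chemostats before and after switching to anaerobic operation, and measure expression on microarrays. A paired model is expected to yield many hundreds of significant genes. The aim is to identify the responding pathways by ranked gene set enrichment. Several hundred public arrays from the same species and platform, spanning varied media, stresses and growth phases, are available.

Fold change alone may give an incomplete picture. In E. coli RNA-seq, significant genes that fluctuate more across conditions show larger changes. The resulting tilt toward variable pathways is established in Mycobacterium tuberculosis, so we will check both the correlation and its pathway consequences on our arrays.

Using the public log2 intensities, we will fit gene standard deviations against means by LOESS (span 0.7, degree 1). Each residual plus the average fitted value defines transcriptional plasticity (TP).

For genes with adjusted P < 0.05, we will calculate the Spearman correlation of TP with absolute log2 fold change (LFC). Absent a positive trend, the ordinary ranking will stand alone.

Otherwise, we will fit log10|LFC| against log10(TP) separately for each direction (LOESS, span 0.5, degree 1). Scores will be sign(LFC) × (10^e + 10^m), where e is the residual and m is that direction's mean fitted value. After verifying that the correlation is near zero, we will run enrichment on scores and on LFC, calling pathways at adjusted P < 0.1.

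Because adjustment has no demonstrated advantage in accuracy, we will publish both lists, test gained pathways independently, and retain lost ones as candidates.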